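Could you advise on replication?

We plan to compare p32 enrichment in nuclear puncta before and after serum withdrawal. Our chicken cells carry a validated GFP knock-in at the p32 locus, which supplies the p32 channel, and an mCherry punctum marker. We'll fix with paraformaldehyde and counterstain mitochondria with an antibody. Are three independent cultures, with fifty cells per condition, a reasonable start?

Replication can't rescue a probe that is shut out of the structure being measured, so I considered that first. Membrane-spotted lipids can seem not to bind a protein, perhaps because blocker has covered them. Similarly, p32 antibodies can miss puncta despite staining well elsewhere, so their negatives need checking against puncta containing fluorescent p32.

That failure requires a probe that must reach p32 and bind. Yours is already attached, and your antibody merely outlines mitochondria.

So yes, start with three cultures. Divide background-subtracted GFP intensity in puncta by that in nearby nucleoplasm, average within each culture, and compare conditions with the culture as your unit.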